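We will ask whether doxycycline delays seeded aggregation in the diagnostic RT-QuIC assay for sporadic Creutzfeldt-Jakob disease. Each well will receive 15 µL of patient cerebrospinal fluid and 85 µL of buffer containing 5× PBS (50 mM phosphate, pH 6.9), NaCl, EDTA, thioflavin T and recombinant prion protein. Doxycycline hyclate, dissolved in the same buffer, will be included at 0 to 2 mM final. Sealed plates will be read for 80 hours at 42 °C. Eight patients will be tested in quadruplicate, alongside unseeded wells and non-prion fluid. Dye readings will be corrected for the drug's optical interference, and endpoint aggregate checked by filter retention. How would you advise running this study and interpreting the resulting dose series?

The design covers the main sources of a false result. Unseeded wells and non-prion fluid reveal spontaneous conversion, while optical correction and filter retention separate less aggregate from a dimmer dye signal.

Doxycycline hyclate is a hydrochloride salt, so I considered whether the higher doses could slow aggregation simply by acidifying the reaction. At pH 6.9 it releases roughly one proton per molecule, or about 2 mM acid at the top dose. Each well contains roughly 40 to 50 mM phosphate near its pKa, which absorbs about 25 mM acid per pH unit. The shift should therefore be only about 0.1 unit at 2 mM, and proportionally less below that. This is too small to plausibly explain a substantial delay, and the buffer can stay as it is.

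Use fresh, light-protected drug and a series such as 0, 0.03, 0.1, 0.3, 1 and 2 mM. Keep each patient's full series on one plate, with one substrate batch and doses spread across positions. Fix the positivity threshold beforehand, then record time to threshold from the corrected curves and the fraction of positive wells. Treat wells still negative at 80 hours as censored. Compare each patient with their own drug-free wells, remembering that there are eight biological replicates.

Longer lags with similar final aggregate would indicate slowed conversion, since delayed wells can catch up by 80 hours. Fewer positive wells with less retained protein would indicate stronger suppression. A lower plateau with unchanged timing and retention would point to an effect on the dye signal.

Run the study as planned. A consistent, dose-dependent delay would mean that doxycycline inhibits seeded aggregation in this assay at those concentrations, without establishing clinical benefit.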